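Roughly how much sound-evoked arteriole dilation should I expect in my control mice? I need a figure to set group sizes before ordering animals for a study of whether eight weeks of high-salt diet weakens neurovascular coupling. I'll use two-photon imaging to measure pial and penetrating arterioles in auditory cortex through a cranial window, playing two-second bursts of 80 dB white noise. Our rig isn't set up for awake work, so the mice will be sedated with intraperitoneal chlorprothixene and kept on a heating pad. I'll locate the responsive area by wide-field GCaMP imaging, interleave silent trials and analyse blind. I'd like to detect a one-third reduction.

The figure that comes to mind for brief sensory stimulation is a diameter increase of several percent to perhaps fifteen percent. That expectation rests largely on somatosensory and visual cortex in awake mice or under anesthetics chosen to preserve vascular responses. It assumes that arterioles have resting tone to release and that the signals relaxing them are intact, and I am not sure either holds under chlorprothixene.

This sedative is convenient for calcium imaging because cortical neurons remain responsive. Here, however, the readout is the vessel. Chlorprothixene blocks alpha-1 adrenergic, serotonin, dopamine, histamine and muscarinic receptors, so it can lower blood pressure, alter resting diameter and interfere with cholinergic contributions to dilation. The control response could be much smaller than the usual figure, or even absent, though labs disagree on whether the drug has this effect. A good GCaMP map would not reassure me, since neurons can respond while vessels barely move.

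The other likely problems are reasonably covered. Mapping guards against imaging the wrong area, silent trials account for spontaneous vasomotion, the pad limits hypothermia, and blinding protects the measurements. An 80 dB burst should be adequate in mice with normal hearing. None of these restores vascular reactivity, and giving both groups the drug does not help if it suppresses the response that salt is supposed to weaken.

The consequences for numbers are large. With a 10% control dilation and a between-mouse standard deviation of three percentage points, detecting a one-third reduction needs about 14 mice per group at 80% power and two-sided 5% significance. With a 3% dilation and a standard deviation of two points, it needs about 65. Those inputs are only illustrations, and I cannot defend either as your expected value.

I would hold the main order and first image about five normal-diet mice under the exact protocol. If dilation stands clearly above silent trials, size the study from the per-mouse mean and a conservative variance estimate. If it is marginal, switch to a regimen such as light isoflurane without chlorprothixene and establish the control response there before ordering.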